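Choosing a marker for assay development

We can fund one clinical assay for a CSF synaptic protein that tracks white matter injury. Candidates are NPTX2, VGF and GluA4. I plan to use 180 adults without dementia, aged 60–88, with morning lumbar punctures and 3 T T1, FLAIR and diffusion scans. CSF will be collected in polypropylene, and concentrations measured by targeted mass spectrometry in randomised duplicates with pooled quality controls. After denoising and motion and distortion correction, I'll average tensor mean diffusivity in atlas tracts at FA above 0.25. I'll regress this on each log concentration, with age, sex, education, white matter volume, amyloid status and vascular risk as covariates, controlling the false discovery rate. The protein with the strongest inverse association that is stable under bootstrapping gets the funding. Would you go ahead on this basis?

What could make a protein fall as diffusivity rises, other than white matter injury? Morning sampling, polypropylene and pooled controls deal with the main handling concerns. Age, amyloid and vascular risk are covered, and the preprocessing addresses motion and distortion. A cross-sectional design cannot establish change within a person, but it is reasonable for choosing a candidate.

The harder problem is that both measurements depend on fluid spaces. Between 60 and 88, ventricular size varies widely. CSF has roughly four times the diffusivity of white matter, so a voxel containing a little of it looks injured even when its axons are healthy. The FA threshold does not remove this, because a callosal voxel can contain substantial CSF and still exceed 0.25. If applied to each person separately, that threshold can also discard badly damaged voxels, which are the ones we want.

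Now consider the proteins. Their concentrations can be lower in people with larger ventricles, through dilution, altered turnover or the neuronal loss that accompanies atrophy. We therefore have a route to an inverse association without any difference in tract integrity. Adjusting for white matter volume only partly closes it, since people with equal white matter volumes can have very different ventricles. Nor can we assume that the bias affects all three candidates equally. The winner might simply be the best marker of atrophy, and bootstrapping would faithfully reproduce that result.

I am fairly confident that this risks misdirecting the funding, though less sure that it would change the winner. We should go ahead with two changes, both using the planned scans. First, we replace individual FA thresholding with fixed tract masks, eroded away from CSF using the T1 images and retaining FLAIR lesions. Second, we add ventricular volume, scaled to intracranial volume, to the model. That adjustment may remove some real injury signal, but it is a defensible price for specificity. We then fund the strongest stable association that survives, if there is one.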